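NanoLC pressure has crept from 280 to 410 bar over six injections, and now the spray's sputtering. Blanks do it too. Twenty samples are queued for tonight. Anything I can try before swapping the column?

My best bet is a partly clogged emitter, which explains both symptoms. Run at your usual flow and solvent composition, depressurizing before each disconnection.

- Remove the emitter, if separate. If pressure returns to about 280 bar, replace it.
- If not, disconnect the column. Substantial remaining pressure points upstream, so isolate and replace the blocked trap, filter or line.
- If the column is responsible, wash at reduced flow with 80% acetonitrile for 30 minutes, voltage off, then re-equilibrate. Swap it if that fails or its integrated tip is blocked.

If sputtering persists at normal pressure, purge the pumps and check the voltage contact.

Spin tonight's samples at 16,000 g for 10 minutes and transfer the supernatants to fresh vials. Start the queue once two blanks hold steady pressure and a standard digest looks normal.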